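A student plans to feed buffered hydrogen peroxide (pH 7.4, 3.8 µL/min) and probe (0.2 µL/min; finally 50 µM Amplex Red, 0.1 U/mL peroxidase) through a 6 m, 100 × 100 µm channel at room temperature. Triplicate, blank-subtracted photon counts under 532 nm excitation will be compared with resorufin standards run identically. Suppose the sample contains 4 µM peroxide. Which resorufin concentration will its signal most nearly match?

I'll start with the time available. The channel holds 60 µL and the total flow is 4 µL/min, so the mixture spends 15 minutes inside. Peroxide crosses 100 µm by diffusion in seconds, and even peroxidase needs only a few minutes, so the streams mix well before the outlet.

Could the reaction still be unfinished, making the signal read low? A 10% shortfall would require a half-life of about four and a half minutes. But 0.1 U/mL is roughly 10 nM peroxidase, which should consume a few micromolar peroxide within a minute or so at pH 7.4. Even a severalfold loss of activity would leave the reaction essentially complete.

I also wonder about peroxidase oxidising resorufin further to a nonfluorescent product. That matters when peroxide approaches or exceeds the Amplex Red concentration, whereas here the probe is in about thirteenfold excess.

Each peroxide molecule should therefore yield one resorufin. The probe stream dilutes the sample to 95%, giving 3.8 µM in the channel, but standards run identically undergo the same dilution. I expect the signal to match the 4 µM resorufin standard, which is about 3.8 µM at the detector.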